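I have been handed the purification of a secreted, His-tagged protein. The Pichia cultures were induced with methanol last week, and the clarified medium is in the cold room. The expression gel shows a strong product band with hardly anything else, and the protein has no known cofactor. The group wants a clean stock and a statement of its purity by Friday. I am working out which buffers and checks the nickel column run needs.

If I ran the usual washes and quoted purity from the gel, I could call a pigment-laden protein clean. Methanol-induced Pichia can leave a yellow pigment stuck to the product itself, and even 1 M NaCl will not shift it. I therefore need spectra as well as gels.

I will dialyze into PBS and load two small Ni-NTA columns. My running buffer will be 20 mM Tris, 150 mM NaCl, pH 8.0. Both columns get 20 column volumes (CV) with 20 mM imidazole. One then gets the step that releases pigment, 20 CV with 1% lauryldimethylamine N-oxide (LDAO), followed by 30 CV without detergent. I must find actual LDAO, since our Triton X-100 would be useless. Both get eluted with 300 mM imidazole.

After matching concentrations and blanking on elution buffer, I will look for a hump around 400 nm. If the untreated sample is flat across 350–500 nm, I can skip LDAO. Otherwise, I will adopt it provided the hump vanishes, activity holds and the wash contains little protein. Those checks matter because it is unproven beyond nanobodies.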